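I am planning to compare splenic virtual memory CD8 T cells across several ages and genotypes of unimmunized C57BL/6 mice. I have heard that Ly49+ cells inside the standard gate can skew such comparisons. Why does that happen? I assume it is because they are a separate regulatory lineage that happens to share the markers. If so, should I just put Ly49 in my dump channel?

The skew arises because the gate adds together two fractions that change differently. Their genetic requirements differ: removing T-bet from mature T cells detectably lowers only the Ly49− fraction, while removing the TGF-β receptor sends the two in opposite directions. With age, Ly49− virtual memory cells keep gaining in frequency, whereas Ly49+ CD44hi CD122hi cells peak in midlife and then fall. The sum can conceal a change or lead you to assign it to the wrong cells.

Whether a separate lineage lies behind this is unsettled. The Ly49+ cells could also be a self-reactive state of virtual memory cells. Keep them out of the dump channel, because counting them serves you under either interpretation.

Not all labs get the same results, so begin by measuring the impact in your animals. Take a few mice for each age and genotype, and more for any group older than 20 months, as old mice vary widely.

Count the splenocytes and stain with your usual panel plus clone 14B11, which recognizes Ly49C/F/I/H, on a dedicated fluorochrome. Select live, single CD8 T cells, narrow to CD44hi CD122hi CD49dlo, and separate Ly49+ from Ly49−. Confirm the phenotype by checking that Helios is enriched among Ly49+ cells in a fixed aliquot. This stain does not demonstrate suppression.

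Next, take each animal's Ly49+ proportion, f, and multiply its gate frequency by (1 − f) to obtain the Ly49− frequency. The remainder is Ly49+. Convert both to cells per spleen using your counts.

Finally, run every planned comparison with the Ly49+ cells left in and taken out. Where the answer holds, the standard gate is adequate for that count. Where it shifts materially, divide the gate in all groups of the main experiment and present the two fractions beside the total.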